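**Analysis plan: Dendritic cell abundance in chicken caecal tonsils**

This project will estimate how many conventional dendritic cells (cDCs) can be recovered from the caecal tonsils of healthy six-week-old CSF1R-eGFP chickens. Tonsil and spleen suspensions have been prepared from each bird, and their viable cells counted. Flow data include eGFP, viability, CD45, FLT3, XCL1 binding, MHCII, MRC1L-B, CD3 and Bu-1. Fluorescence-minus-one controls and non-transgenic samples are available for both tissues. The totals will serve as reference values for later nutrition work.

**Population definition.** We will identify cDCs as FLT3-high XCR1-positive cells without any requirement for eGFP. In spleen, close to a fifth of these cells are reporter-negative or low while retaining the same surface CSF1R as their green counterparts. Selecting green cells first therefore understates the total. That proportion is provisional even for spleen and cannot be assumed for tonsil, so no correction factor will be used.

**Procedure.**

1. We will confirm that acquisition used no eGFP threshold.
2. We will apply an inclusive leukocyte scatter gate, followed by singlet, viability and CD45 gates. Dead cells must be excluded because they bind XCL1 independently of XCR1.
3. All retained events, regardless of reporter signal, will be plotted for FLT3 and XCL1 binding.
4. Each tissue's fluorescence-minus-one control will fix the XCR1 limit. The FLT3 limit will follow the lower margin of the distinct bright cluster, since weaker staining is not specific to cDCs.
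5. Recovered cDCs will be calculated as (FLT3-high XCR1-positive events ÷ live singlet events) × viable cells from that suspension.
6. Finally, eGFP will be scored within the cDCs against matching non-transgenic tissue. Both fractions will count towards the total, and their proportions will be reported by bird and tissue.

**Validation.** These gates were established for spleen, so each bird's spleen will be the reference for revalidating them in tonsil. We will check that a distinct FLT3-high cluster exists, that nearly all of it binds XCL1, and that both reporter fractions are MHCII-high and negative for MRC1L-B, CD3 and Bu-1. High MHCII alone will not establish identity. A splenic cDC gate with no eGFP-low or negative minority will prompt a search for an inherited reporter gate.

**Limits.** Tonsil counts will be reported as provisional if validation fails. Other dendritic cell types may have low or intermediate FLT3 and would fall outside this count.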